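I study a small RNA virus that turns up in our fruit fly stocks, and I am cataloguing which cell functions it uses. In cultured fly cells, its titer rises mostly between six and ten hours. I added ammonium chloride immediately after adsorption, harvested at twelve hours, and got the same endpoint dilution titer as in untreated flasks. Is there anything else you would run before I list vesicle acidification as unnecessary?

Yes, vary when treatment begins. Exposure from the beginning can conceal strong inhibition that appears when the drug is first supplied during the rise. Whether fly viruses do this is uncertain.

Using your current concentration, start separate flasks after adsorption and hourly from five to eleven hours, each with a mock-treated control. Collect them all at twelve hours and subtract control log titer from treated log titer. Follow up any drop with bafilomycin. List acidification as unnecessary only if no flask shows inhibition and you have confirmed that the vesicles lost their acidity.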